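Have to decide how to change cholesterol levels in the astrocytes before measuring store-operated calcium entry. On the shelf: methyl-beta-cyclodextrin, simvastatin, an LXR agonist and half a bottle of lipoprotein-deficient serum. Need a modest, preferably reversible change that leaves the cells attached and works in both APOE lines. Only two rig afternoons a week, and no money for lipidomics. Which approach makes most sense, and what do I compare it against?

I'd use a short, mild methyl-beta-cyclodextrin treatment. It fits within a rig afternoon, can be reversed, and depends less on each line's cholesterol handling than the other options. Start with 1 mM for 30 minutes at 37°C in serum-free buffer, after piloting 0.5, 1 and 2.5 mM for attachment on coated glass. Wash it out before dye loading and keep these cells serum-free, since serum resupplies cholesterol.

Compare each line against its own buffer-treated sister coverslips on the same day. Also record untreated coverslips in 10% FBS, because in immortalized lines, minutes without serum can raise calcium entry and release in APOE3 but not APOE4, hiding a genotype difference. Your lines may differ, so check this first. The best specificity control is depletion followed by 30 to 60 minutes with cholesterol-loaded cyclodextrin, which is cheap. Returning cells to serum overnight is a slower alternative.

Check depletion away from the rig with filipin or an Amplex Red cholesterol assay normalized to protein. Aim for a 15 to 25% drop, and measure both lines, since the same dose may remove different amounts.

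Empty the stores with 1 µM thapsigargin in calcium-free buffer (with 1 mM EGTA, as serum contains calcium), then restore 2 mM free calcium. Report release alongside entry slope and peak, so you can tell whether the stores changed too.

If the cells lift, switch to 48 hours in lipoprotein-deficient serum against normal serum, though synthesis will partly compensate. Keep each serum present during recording, and include a five-minute exposure to separate rapid withdrawal effects from slower depletion. I'd skip simvastatin, which also affects prenylation, and the LXR agonist, which induces APOE itself.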